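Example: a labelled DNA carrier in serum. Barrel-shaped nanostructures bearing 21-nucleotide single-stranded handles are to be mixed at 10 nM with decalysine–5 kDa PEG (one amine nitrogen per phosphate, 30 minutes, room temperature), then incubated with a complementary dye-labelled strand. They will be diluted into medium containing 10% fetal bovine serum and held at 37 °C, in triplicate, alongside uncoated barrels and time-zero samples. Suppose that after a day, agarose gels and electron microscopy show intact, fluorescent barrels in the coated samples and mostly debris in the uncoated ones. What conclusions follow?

Because the label goes on after the coat, it is fair to ask whether the polymer could bury the handles. It would have to block nearly all of them to prevent labelling, and that is unlikely. Decalysine binds through reversible electrostatic contacts, and 5 kDa PEG forms a flexible, hydrated layer that a short oligonucleotide can penetrate. Hybridisation might be slower or incomplete, but your fluorescent barrels argue against wholesale exclusion.

The converse possibility is that the labelled strand sticks to the lysines without pairing. At one nitrogen per phosphate there is little spare positive charge, and a loosely adsorbed strand would face a day of competition from salt and serum components. Hybridisation is the likelier explanation, although a noncomplementary labelled strand would be worth including if you want to quantify handle occupancy.

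The uncoated barrels could have failed through both nuclease digestion and the medium's low magnesium. This comparison doesn't separate those causes, but both are part of the challenge that the coat is meant to withstand. The time-zero samples show what was present initially, and microscopy confirms that the surviving gel signal corresponds to folded barrels.

You can conclude that the coating substantially protects the barrels for a day in 10% serum at 37 °C, and that coated barrels can still be labelled and retain label under those conditions, most plausibly through their handles. That supports their use as labelled carriers in cell culture, without establishing that every handle is accessible or that they would last as long in whole blood.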